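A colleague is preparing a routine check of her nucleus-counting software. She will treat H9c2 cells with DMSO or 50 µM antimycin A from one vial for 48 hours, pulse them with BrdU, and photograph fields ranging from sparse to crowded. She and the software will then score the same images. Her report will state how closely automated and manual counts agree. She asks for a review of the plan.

Most people would use the vial on hand, score the images both ways and plot the differences. That is the right approach here.

The combination of cells and drug does bring a real problem to mind. At 50 µM, some antimycin A lots arrest H9c2 cells and others leave them largely proliferating. When someone wants to attribute an arrest to complex III, repeats from a single vial cannot support the claim, and lots from several suppliers need comparing in the same serum.

Her question, however, is whether two ways of scoring the same images agree. Whatever the vial does to the cells, and whether it acts through complex III, another target or a contaminant, she and the software see identical nuclei. Her report makes no claim about why a field contains few cells or little BrdU.

She should go ahead with her one vial, plot automated minus manual counts against their mean, and report the agreement for total and BrdU-positive nuclei.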